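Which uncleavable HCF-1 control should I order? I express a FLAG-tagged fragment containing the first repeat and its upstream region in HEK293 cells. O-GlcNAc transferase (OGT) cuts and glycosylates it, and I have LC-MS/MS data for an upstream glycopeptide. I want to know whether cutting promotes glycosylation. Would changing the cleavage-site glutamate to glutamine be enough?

No. That substitution makes OGT bind more tightly to a site it cannot cut and lowers upstream glycosylation, probably by trapping the enzyme. You would wrongly credit cleavage.

Keep the glutamate and disrupt docking by changing repeat threonines 17, 19, 21 and 22 to alanine. The upstream region recruits OGT independently. Delete the repeat in a second construct, confirm that neither is cut, and compare glycoform fractions. If both match wild type, cleavage has little effect. Trapping in cells remains an inference, so check any glutamine effect against your own replicates.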